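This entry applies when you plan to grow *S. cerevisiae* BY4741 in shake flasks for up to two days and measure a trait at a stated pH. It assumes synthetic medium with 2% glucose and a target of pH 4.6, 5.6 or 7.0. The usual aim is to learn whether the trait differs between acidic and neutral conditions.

1. Supply nitrogen as 2.5 g/L ammonium sulfate and 2.5 g/L urea. Ordinary ammonium medium sinks to around pH 3.5, while unbuffered urea alone delays growth.
2. Add Na₂HPO₄/citric acid at 9.4/5.3 mM for pH 4.6, 11.6/4.2 mM for 5.6, or 16.5/1.8 mM for 7.0. These low levels preserve normal growth, whereas even 35 mM causes a long lag at neutrality.
3. Adjust with either buffer stock, then filter, because urea decomposes on heating.
4. Record the final pH with your result, since it can drop by up to half a unit.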